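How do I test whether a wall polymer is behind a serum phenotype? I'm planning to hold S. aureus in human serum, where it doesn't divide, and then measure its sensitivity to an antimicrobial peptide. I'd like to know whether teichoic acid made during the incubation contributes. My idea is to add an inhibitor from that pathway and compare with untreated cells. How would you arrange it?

Make measuring wall teichoic acid (WTA) part of the experiment, because a drug aimed at the right pathway can leave it elevated. USA300 roughly doubles its WTA over 16 hours in human serum at 37 °C, and with targocil at 128 µg/ml the D-alanylated polymer still ends up above the broth level.

In that system, tarocin A1 at 64 µg/ml or tunicamycin at 128 µg/ml, present throughout, fully prevents the rise. Try each in its own culture, treating them as candidates if your strain or timing differs.

Extract WTA from equal cell numbers of starting broth, serum-only and drug-treated cultures. Run a 20% native polyacrylamide gel, stain with 1 mg/ml alcian blue, and assay D-alanine enzymatically in those extracts. Provided serum produces a rise, calculate (inhibitor − broth)/(serum − broth). You want a value near zero with no fall in viable counts.

Only then does unchanged peptide sensitivity argue against the extra WTA, and the original WTA could still matter. If a drug fails the check, replace it before interpreting the peptide assay.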